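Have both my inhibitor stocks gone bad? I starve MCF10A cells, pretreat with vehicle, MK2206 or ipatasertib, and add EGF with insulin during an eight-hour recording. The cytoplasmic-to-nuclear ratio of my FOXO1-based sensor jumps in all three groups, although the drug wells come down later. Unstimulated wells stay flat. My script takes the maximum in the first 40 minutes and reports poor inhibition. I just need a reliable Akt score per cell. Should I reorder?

Your stocks may well be fine. A rise that fades within roughly an hour is expected here even with Akt fully blocked. Other kinases probably contribute to early export, though which ones remains unsettled. Your script samples exactly the period when the sensor lacks specificity, and baseline correction cannot remove something the growth factors trigger.

Take the population median change in ratio from baseline at every frame, and plot drug divided by vehicle for each compound. Begin scoring where both plots flatten near zero. If they have done so by 90 minutes, use each cell's median from 90 to 480 minutes, less its median during the half hour before stimulation. For cells that divide, stop about 75 minutes ahead of the abrupt mitotic fall.

Your drug wells should now score close to or below the unstimulated wells. As another check, add inhibitor to vehicle cells on their plateau and watch for a decline. If pretreated cells stay high well beyond the first hour, then revisit the stocks and titration. Should you need those first 40 minutes, blot for phospho-PRAS40.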